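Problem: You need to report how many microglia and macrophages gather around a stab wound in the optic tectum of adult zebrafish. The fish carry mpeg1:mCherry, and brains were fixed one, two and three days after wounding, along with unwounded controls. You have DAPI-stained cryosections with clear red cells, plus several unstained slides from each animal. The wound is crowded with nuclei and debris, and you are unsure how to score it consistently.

Stain the spare slides for L-plastin and count every intact nucleus enclosed by positive cytoplasm, whether or not the cell is red. Use a green or far-red secondary, keep anatomical boundaries consistent, and skip engulfed pyknotic nuclei.

Scoring red cells alone risks understating the response. In acutely lesioned zebrafish retina, many apparent macrophages lack mCherry, although essentially all leukocytes in healthy retina express it. Well-labelled controls therefore offer no reassurance, and demanding both markers loses the same cells.

Because L-plastin labels other leukocytes too, stain neighbouring sections for Mpx and with H&E on each sampling day. Look for irregular, vacuolated cells containing debris, and for few Mpx-positive cells or segmented nuclei. If that is what you find, your count approximates microglia plus macrophages. If neutrophils are common, subtract their density or report total leukocytes.

The evidence comes from one retinal lesion model, so measure the gap in tectum yourself. For each day and for controls, calculate the reporter-negative fraction as 1 − (double-positive cells / L-plastin-positive cells).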